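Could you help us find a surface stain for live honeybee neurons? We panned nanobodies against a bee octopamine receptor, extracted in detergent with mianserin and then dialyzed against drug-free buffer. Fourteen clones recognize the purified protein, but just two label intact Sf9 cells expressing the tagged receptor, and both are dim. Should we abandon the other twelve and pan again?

Retest all fourteen with mianserin on the cells first. Even dialyzed bait can yield nanobodies that recognize the outside of a cellular receptor only while a particular drug is bound. Evidence for this comes from a different receptor, so let one plate decide whether it applies to yours.

Compare vehicle, mianserin, octopamine, and two structurally different antagonists. Use actual mianserin, as a close relative may fail. Chill cells at 4°C with 10 µM compound for half an hour, then mix 1:1 with 500 nM nanobody for an hour. The diluted compound should be at least about 100 times its Kd, so octopamine may need considerably more. Hold that concentration in every solution until the cells have been read.

Gate on the surface tag and look for fivefold more signal than on identically treated Sf9 cells lacking receptor. Verify new hits by titration with and without drug, and try persistent negatives on permeabilized cells.

A drug-requiring clone could serve for locating receptors, but the drug must remain in the bath and may alter neuronal signaling.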